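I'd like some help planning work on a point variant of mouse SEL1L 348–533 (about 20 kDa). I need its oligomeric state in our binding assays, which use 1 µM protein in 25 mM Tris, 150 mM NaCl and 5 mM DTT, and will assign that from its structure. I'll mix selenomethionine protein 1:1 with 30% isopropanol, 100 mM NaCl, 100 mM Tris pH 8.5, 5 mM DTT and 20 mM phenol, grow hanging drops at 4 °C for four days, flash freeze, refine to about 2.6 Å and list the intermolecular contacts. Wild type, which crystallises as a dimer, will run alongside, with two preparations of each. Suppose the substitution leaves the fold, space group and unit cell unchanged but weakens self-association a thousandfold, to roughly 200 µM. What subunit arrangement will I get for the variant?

Diffraction reports how molecules are arranged in the lattice, where protein is extremely concentrated. At a typical solvent content of about 50%, a 20 kDa protein is present at roughly 30 mM. That is over a hundred times the variant's 200 µM dissociation constant and about 30,000 times the assay concentration. Even the drop probably holds hundreds of micromolar protein, and crystal growth continually draws dimers out of the equilibrium.

Isopropanol, phenol and packing could also stabilise a contact that does not exist in solution. Here, however, the supposed affinities mean that self-association is real. The difficulty is that a contact list cannot measure its strength. A thousandfold weakening costs only about 4 kcal/mol, which a few altered interactions can account for with little visible change at 2.6 Å. A variant that was entirely monomeric in the assay could therefore give the same structure, and the unchanged space group and cell strongly suggest the same packing.

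At 1 µM total subunits, a dissociation constant of 200 µM puts only about 1% of the variant in dimers. Wild type, at about 0.2 µM, would be roughly 73% dimeric.

The variant will almost certainly crystallise as the same dimer as wild type, in both preparations, while being about 99% monomeric in the binding assays. Its assay state should therefore be assigned in solution, using sedimentation equilibrium or SEC-MALS in assay buffer over a concentration series reaching 1 µM. Expect about 20 kDa for the variant and a weight average near 35 kDa for wild type at that concentration.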